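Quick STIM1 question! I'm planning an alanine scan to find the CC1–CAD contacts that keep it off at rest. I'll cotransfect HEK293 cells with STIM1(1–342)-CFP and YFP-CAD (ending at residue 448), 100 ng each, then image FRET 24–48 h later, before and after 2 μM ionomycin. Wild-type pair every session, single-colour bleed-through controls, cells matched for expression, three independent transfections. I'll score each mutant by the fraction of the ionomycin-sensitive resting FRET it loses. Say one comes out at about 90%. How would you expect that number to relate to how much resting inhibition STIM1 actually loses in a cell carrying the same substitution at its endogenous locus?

I first need to consider what holds the partners together in each setting. In the screen, CAD has to find CC1 by diffusion, so FRET depends on affinity relative to fragment concentration. In intact STIM1 they are tethered within a dimer, at a much higher effective concentration. The fragments also omit everything after residue 448, including downstream sequence that can help stabilise the resting state.

Could that difference be large enough to matter? As a rough illustration, if the wild-type fragments are half bound, a twentyfold loss of affinity leaves about 5% bound, giving your 90% loss. Apply the same penalty to an intact protein that favours closure by 1,000 to 1, and it remains 98% closed. Starting from 100 to 1, it remains about 83% closed. I don't know the real margin, and because the screen is near its floor, it barely distinguishes this mutant from one weakened enough to open STIM1 fully.

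I also wonder whether the edited cell retains a wild-type allele, since mixed dimers would change the relationship again.

So I would expect the endogenous protein to lose considerably less than 90% of its inhibition, possibly very little, although a substitution at a critical contact could still activate it strongly. The score identifies a weakened fragment interaction but has no fixed conversion to lost inhibition. I would put hits into full-length STIM1, ideally as homozygous knock-ins or at native levels in knockout cells, and measure puncta and Orai1-dependent calcium entry with stores full, relative to the response after depletion.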